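A sandwich immunoassay for C1r is meant to measure how much of this complement protein serum contains. With certain small antibodies it reads almost blank, probably because partner proteins cover their sites. Dilution does not help, whereas breaking up the complex with EDTA does. More generally, a faint signal may reflect a target's packaging as much as its quantity.

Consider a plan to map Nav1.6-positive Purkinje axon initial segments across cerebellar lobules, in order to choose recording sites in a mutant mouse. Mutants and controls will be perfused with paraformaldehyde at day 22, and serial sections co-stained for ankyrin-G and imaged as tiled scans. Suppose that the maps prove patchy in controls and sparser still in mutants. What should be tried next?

These maps also record binding to a protein packed among others. The channel stands where C1r did, with the crosslinked scaffold as its probable cover. Nearly all control segments should be positive at this age, so patchiness signals poor detection. That failure need not be equal between genotypes, and could direct recordings to supposedly depleted lobules that have their channels.

Unlike the serum complex, crosslinks cannot be released by chelation, so prepare new tissue. A mutant shortfall can disappear when glyoxal and a better antibody are used together, though how much each contributes is unknown. Until restaining is done, not even reduced levels should be inferred.

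Follow PBS perfusion with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. Optimise the antibody on controls. Replace ankyrin-G, whose granule layer signal confuses identification, with Kv1.2 to mark the pinceau around each segment. Confirm pinceaux in both genotypes, and redraw the maps.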